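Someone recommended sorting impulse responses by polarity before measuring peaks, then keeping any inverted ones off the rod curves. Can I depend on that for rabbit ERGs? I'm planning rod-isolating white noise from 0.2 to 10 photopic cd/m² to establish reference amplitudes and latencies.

Treat it as a sensible precaution, though another analysis might serve equally well. Unscreened, inverted traces get scored as ordinary rod responses. Human L-opsin mice give such cone-like inversions around 2.5 to 10 cd/m², but reports conflict between labs, and rabbits need their own check.

Run matched rod and cone stimuli twice at your lowest and highest backgrounds, and compare the signed responses with steady-background noise analysed identically. If an inversion reproduces above noise, use the sorting, show those traces separately without claiming a mechanism, and base your reference values on repeatable rod waveforms.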